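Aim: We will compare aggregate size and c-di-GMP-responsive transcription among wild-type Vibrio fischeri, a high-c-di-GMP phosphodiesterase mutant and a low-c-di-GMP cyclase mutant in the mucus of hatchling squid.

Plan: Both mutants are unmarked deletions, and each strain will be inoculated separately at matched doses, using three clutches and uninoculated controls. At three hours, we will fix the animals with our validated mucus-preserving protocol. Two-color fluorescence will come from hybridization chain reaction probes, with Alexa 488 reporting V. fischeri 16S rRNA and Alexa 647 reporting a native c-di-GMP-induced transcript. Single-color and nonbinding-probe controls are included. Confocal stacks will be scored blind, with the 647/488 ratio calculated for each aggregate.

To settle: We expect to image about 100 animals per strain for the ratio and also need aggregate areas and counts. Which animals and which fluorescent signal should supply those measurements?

The 647 signal is expected to change with genotype, which makes it a poor way to find or outline aggregates. An aggregate of the phosphodiesterase mutant would probably look larger simply because more of its edge clears the threshold, while a dim cyclase mutant aggregate could shrink, fragment or be missed. We could produce the size difference we expect from transcription alone.

The 488 signal is much safer, because 16S rRNA is abundant in all three strains. It need not be perfectly constant, since ribosome content follows growth state and the extra matrix of the high-c-di-GMP strain could slow probe entry. However, a modest change in a strong signal should move an outline very little, even where it affects the intensity ratio. Host autofluorescence, probe trapped in mucus and bleed-through could also create false objects, but our uninoculated, nonbinding-probe and single-color controls already cover those. The deletions are unmarked and the strains are inoculated separately, so we have no marker burden to consider and no need to distinguish strains by color.

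A separate cohort for sizing would make sense if fixation destroyed the structures, but our protocol is validated for preserving mucus. Live imaging would require another label and more hatchlings, and aggregates would keep developing while animals waited for the microscope. The fixed stacks already capture all three strains at the same time point, with matched doses and three clutches. They also give us size and transcription for the very same aggregate.

The remaining risk lies in which animals reach the analysis. A ratio exists only where there is an aggregate, and one strain may form them less often. Counting only animals that yielded a ratio would hide part of that phenotype.

We can be confident in taking areas and counts from the same roughly 100 animals per strain, segmenting on Alexa 488 alone and measuring the ratio within those masks. We should keep animals without aggregates as zero counts, and treat aggregates as nested within animals, with clutch as a block.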